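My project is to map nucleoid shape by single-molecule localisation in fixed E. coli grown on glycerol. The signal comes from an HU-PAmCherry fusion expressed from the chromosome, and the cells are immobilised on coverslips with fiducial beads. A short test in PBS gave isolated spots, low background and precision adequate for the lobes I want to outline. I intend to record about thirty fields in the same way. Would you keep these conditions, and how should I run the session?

Localisation precision depends on the photons collected from each molecule, and the imaging buffer can change that number. This matters when DNA in fixed bacteria is imaged with transiently binding Hoechst conjugates of JF503, JF549 or JF646. Those probes are dimmer in PBS than in 100 mM Tris, 100 mM cysteamine and 10 mM NaCl at pH 8.0, even though they need no help to blink.

Your signal, however, comes from PAmCherry. There is no rhodamine–Hoechst probe to brighten, and a reducing buffer can impair photoactivatable proteins. Your test already meets your needs, so keep PBS and run an ordinary PALM session.

1. Rinse the chamber with fresh PBS and let it settle on the stage. No Triton treatment is needed, since the label is already inside the cells.
2. Choose a field with separated cells and several beads. Focus in transmitted light, avoiding violet illumination that would activate the protein early.
3. Illuminate at 561 nm until the initial background has faded, then begin recording with the exposure and power from your test.
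4. Apply weak 405 nm light, keeping activation sparse enough that spots do not overlap within a cell.
5. Raise the 405 nm power gradually as the pool of molecules is used up. Stop when few new ones appear.
6. Fit the spots, reject poor fits and correct drift using the beads.
7. Estimate nearest-neighbour precision from the unmerged data, then merge consecutive localisations of each molecule.
8. Render the nucleoids and outline them with the same criteria in every field. Process an untagged strain identically to gauge false localisations.

A declining localisation rate late in each movie is expected here, because each cell holds a finite supply of fusion protein. Provided that precision stays close to your test value, go ahead with all thirty fields.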